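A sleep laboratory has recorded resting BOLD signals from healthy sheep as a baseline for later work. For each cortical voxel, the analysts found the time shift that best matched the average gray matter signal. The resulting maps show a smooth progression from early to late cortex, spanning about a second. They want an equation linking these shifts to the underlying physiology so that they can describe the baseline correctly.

Suppose a trigger s reaches region i after aᵢ, and its vessels respond after a further hᵢ. Then BOLDᵢ(t) ≈ s(t − aᵢ − hᵢ), so between regions, lag ≈ Δa + Δh. In healthy humans, Δa reaches about half a second while Δh spans seconds, so response timing most likely dominates. A synchronous trigger sets Δa ≈ 0 yet leaves Δh. Network signals also inherit Δh, so it survives global signal removal. Results across labs are mixed, so check in sheep by correlating resting lags with lags from wide-field visual stimulation. Agreement shows that travel is unnecessary for the pattern.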